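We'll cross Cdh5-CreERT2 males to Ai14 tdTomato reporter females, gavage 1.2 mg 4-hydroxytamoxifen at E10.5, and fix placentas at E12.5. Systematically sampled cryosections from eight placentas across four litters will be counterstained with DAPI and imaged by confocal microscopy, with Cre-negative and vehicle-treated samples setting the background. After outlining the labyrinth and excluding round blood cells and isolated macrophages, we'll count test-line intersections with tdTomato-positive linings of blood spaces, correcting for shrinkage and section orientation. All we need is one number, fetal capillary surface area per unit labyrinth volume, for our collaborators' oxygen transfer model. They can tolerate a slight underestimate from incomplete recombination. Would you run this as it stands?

The labyrinth grows severalfold between E10.5 and E12.5, while the 4-hydroxytamoxifen is largely gone within a day. But recombination is inherited and new capillaries grow mainly from existing endothelium, so I expect the labelled fraction to hold roughly steady. Two days is ample for tdTomato to accumulate, and a slight shortfall is acceptable.

Could I be counting too much instead? The mothers carry no Cre, so their cells stay dark. Labelled fetal blood cells and macrophages are excluded, and shrinkage and orientation are covered.

That leaves the assumption that every red lining is a fetal capillary. Maternal blood spaces in the labyrinth are lined by trophoblast, which comes from the conceptus and carries both alleles. Some trophoblast in contact with maternal blood expresses endothelial genes, including Cdh5. That is clearest for invasive cells around the spiral arteries, which the labyrinth outline excludes, but I can't assume this driver is silent in canal or sinusoidal trophoblast, or their precursors, at E10.5. Any such labelling would need both Cre and drug, so neither control would reveal it, and a thin trophoblast lining would pass the shape criteria.

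Would it be enough to matter? Maternal and fetal surfaces are of similar magnitude, so labelling a fifth of the maternal lining would add roughly 20%, and extensive labelling could nearly double the estimate. That would overstate oxygen transfer. Nucleated fetal red cells help identify vessels with DAPI, but many thin profiles will contain none, so I need to identify the wall itself.

I wouldn't run it quite as it stands. I'd keep the cross, dosing and sampling, add a far-red CD31 stain to the same sections, and count only tdTomato-positive linings that form thin CD31-positive tubes, using profiles containing nucleated red cells to confirm that this picks out the fetal side.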